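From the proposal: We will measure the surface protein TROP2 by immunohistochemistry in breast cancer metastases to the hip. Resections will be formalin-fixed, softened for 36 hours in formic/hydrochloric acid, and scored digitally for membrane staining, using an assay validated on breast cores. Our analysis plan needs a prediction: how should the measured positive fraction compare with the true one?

Reviewer's comment: The assay is being moved to tissue that undergoes a drastic step absent from its validation. Such steps are commonly assumed to give underestimates, but they can distort staining in either direction.

Your decalcification might thus hide some positives and invent others, so do not present the fraction as a minimum.

With the DLL3 antibody SP347, this acid over 24–48 hours both weakens true staining and can create membranous staining in negative cells, for reasons unknown. Your antibody may behave differently, but since its genuine signal is membranous, pattern would offer little warning. Process replicate negative, low and higher expressers for the full 36 hours, against formalin-only matches. Negatives should remain negative and low expressers detectable. Until that is shown, treat membrane-positive hips as unresolved unless undecalcified tumour confirms them.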